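One RNA hairpin in a cell can be occupied again and again by PP7 coat proteins, each leaving within seconds for reasons unknown. Slow imaging misses most arrivals, and a working reporter may be thrown out as a failure.

A browning bacterial culture can likewise lose nearly all its pigment precursor, probably to oxidation, before anyone tests it. The right pathway is then dismissed. Each disappointment comes from looking after the event has passed.

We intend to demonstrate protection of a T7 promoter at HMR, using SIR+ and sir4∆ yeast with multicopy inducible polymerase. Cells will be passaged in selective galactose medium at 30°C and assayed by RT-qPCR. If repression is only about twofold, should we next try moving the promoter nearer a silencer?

First consider the long delay between trigger and readout, which can hide any passing effect. Early protection is our counterpart of the visit or the precursor, and missing it could make us discard a sound strain. Faster sampling alone, which catches more PP7 visits, won't help once escape has happened, so we need a fresh start.

HMR blocks T7 polymerase roughly 200-fold at two hours, then leaks until only a few-fold remains. Before rebuilding anything:

1. Return to stocks never exposed to galactose.
2. Grow in 2% raffinose to OD600 0.7, and sample.
3. Add 2% galactose, and sample at 0.5, 1, 2, 4 and 8 hours.
4. Compare strains at two hours, when SIR+ should still be near baseline.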